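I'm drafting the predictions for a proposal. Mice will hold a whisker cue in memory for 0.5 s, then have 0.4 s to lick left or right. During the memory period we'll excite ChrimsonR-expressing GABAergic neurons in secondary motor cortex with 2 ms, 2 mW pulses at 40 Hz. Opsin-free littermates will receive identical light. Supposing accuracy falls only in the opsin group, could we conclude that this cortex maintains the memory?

Most reviewers will ask about heating, but your littermates get the same light and cover that. I would look instead at the step from "illuminated during this period" to "inactive during only this period." When a network is shut down by driving its inhibitory cells, its return can lag far behind the closing of channels and the fading of synaptic currents. The reason for the lag is unknown.

In your task, whatever suppression remains falls on the lick. A cortex that stores nothing but helps to direct the tongue could give exactly the result you describe. You could conclude that the region contributes to the task, but assigning it to memory might put its role one epoch too early.

The rate is what I would change. Cortical silencing through ChrimsonR-expressing GABAergic neurons can be complete at about 10 Hz with your pulses, and 40 Hz can carry it past the end of the light. That rests on few animals, so make optrode recordings in awake mice with matching expression time. Compare 0.5 s trains from 5 to 40 Hz, and time the return to baseline after each. Propose the slowest train that gives nearly full suppression, and require recovery to be brief relative to the 0.4 s response window before you attribute any deficit to memory.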